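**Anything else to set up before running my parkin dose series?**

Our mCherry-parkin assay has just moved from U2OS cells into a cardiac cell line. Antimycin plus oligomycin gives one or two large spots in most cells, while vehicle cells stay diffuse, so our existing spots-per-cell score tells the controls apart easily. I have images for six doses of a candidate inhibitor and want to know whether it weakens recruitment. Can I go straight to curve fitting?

**Accepted answer**

Change the readout first. Your controls show that counting detects spots appearing, but a partial inhibitor can leave those spots in place, only smaller and fainter.

Fit two other per-cell measures from the same images: total spot area, and mean spot intensity divided by mean intensity in the rest of the cytoplasm. Make sure your size limits admit the big spots. Spotless cells have zero area and an undefined ratio, so give their percentage too.

If both measures fall while counts hold steady, that supports reduced recruitment at your time point, provided cell number and mitochondrial clustering are unchanged.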